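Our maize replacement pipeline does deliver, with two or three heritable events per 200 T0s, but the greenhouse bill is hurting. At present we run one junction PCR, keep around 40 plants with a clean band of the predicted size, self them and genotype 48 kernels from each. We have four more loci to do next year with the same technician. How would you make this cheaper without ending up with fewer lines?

I'd keep making 200 T0s but screen harder before potting up. Most of your 40 probably carry ectopic or small somatic events, which one junction PCR cannot distinguish from useful ones.

- Test both junctions, each with a primer outside the homology arm and absent from the donor, on two separate leaves. Include faint positives and oversized bands, which can be heritable replacements with one end-joined side.
- Amplify across the locus with both primers beyond the arms, and sequence with long reads. Recovering the complete replacement is your best evidence, although shorter alleles can outcompete it.
- If replacement destroys a nuclease site, digest that amplicon and favour junction-positive plants that fully resist cutting, which probably marks strong, early nuclease activity. This may not enrich in maize, especially if most T0s lose both sites anyway.
- Rank plants by junction dosage using digital PCR or qPCR. Roughly one copy per diploid genome in both leaves makes transmission much likelier.
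- Grow the best 10 to 12, including a few uncertain ones, and cross them with your inbred, both ways if possible. This avoids relying on synchronous T0 flowering and starts removing the nuclease.
- Test 16 progeny individually. If none is positive, screen another 32 in pools of eight to catch poor transmitters, after checking that you detect one positive in eight.

That cuts mature plants by about 70% and progeny preps by more than half, especially if you pool the tissue.

First, run the screen blind on stored DNA from previous T0s to check that it retains every heritable event. Without stored DNA, keep the rejects for the first locus and test their progeny in pools before committing.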